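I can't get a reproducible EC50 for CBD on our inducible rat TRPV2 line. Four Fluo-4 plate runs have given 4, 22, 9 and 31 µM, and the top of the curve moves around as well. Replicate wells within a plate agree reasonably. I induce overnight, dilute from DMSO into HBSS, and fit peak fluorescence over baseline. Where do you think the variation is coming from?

My best bet is CBD delivery, since replicate wells share a dilution series and would agree even if it were wrong. In order, I'd consider:

1. CBD is being lost in HBSS. It sticks to plastic and can precipitate at tens of micromolar. Make the serial dilutions in DMSO, then dilute each into buffer in glass just before use. Keep timing and final DMSO constant (0.1 to 0.3%), and wash off serum, which binds CBD.

2. Expression varies between runs. More channel can raise the top and shift the curve left, especially if Fluo-4 saturates. Fix the seeding density, passage range and induction hours, and use fresh inducer.

3. The plateau is poorly defined. The fitted top and EC50 then rise together, so check your four fits for this. Record long enough to catch slow peaks, subtract vehicle, and normalize to ionomycin.

To separate these, test three independent CBD series on one plate, two fresh and one left in plastic for 30 minutes, alongside a 2-APB curve. Repeat on another day. Differences among the series implicate handling, while both agonists shifting between days implicates the cells or dye loading.

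If there is still no plateau by about 30 µM, report responses at fixed concentrations, with uninduced wells to control for CBD's TRPV2-independent calcium signals.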